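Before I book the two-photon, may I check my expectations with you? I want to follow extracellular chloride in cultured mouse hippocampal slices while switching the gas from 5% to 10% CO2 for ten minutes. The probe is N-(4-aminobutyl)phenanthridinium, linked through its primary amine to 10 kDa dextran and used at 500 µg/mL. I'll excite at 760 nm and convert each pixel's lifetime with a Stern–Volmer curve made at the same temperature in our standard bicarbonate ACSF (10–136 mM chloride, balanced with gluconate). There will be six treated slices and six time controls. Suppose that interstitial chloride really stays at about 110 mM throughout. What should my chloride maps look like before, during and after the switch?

The phenanthridinium ring reports chloride by collisional quenching, so more chloride means a shorter lifetime, following τ0/τ = 1 + K[Cl⁻]. The dextran keeps it largely outside the cells, and because you measure lifetime, uneven loading or a small change in extracellular volume will alter brightness without appreciably altering the reading.

So what else does the gas switch change that the dye might see? Doubling CO2 at fixed bicarbonate lowers the bath pH by about 0.3 units, from roughly 7.4 to 7.1. For that to look like a chloride shift, the probe would need a group that titrates in this range and affects its fluorescence. But the ring nitrogen is quaternary and permanently charged, and the primary amine has been used for the linkage. I don't see a plausible route to a meaningful pH response there.

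Then there is bicarbonate, since other anions can quench these dyes. Its concentration in the bath barely moves when you raise CO2, and tissue buffering might shift the interstitial value by a few millimolar at most. It is a much weaker quencher than chloride, and your calibration already contains it, so that change is negligible against 110 mM chloride.

I would therefore expect your maps to read about 110 mM throughout the extracellular space before the switch, during the ten minutes at 10% CO2 and after the return to 5%. Cell bodies should appear as dark profiles with too few photons to fit. Individual pixels will scatter, because the lifetime curve is fairly shallow at high chloride, but regional averages should stay flat, and the six treated slices should match the six time controls within noise. Go ahead and book the microscope.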